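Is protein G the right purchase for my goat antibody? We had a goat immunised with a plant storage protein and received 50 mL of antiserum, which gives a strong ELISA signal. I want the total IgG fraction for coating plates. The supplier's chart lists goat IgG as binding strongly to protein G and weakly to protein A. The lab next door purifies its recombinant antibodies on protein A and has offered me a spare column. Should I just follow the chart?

Following a species chart is the normal approach, and its flaw is that an entry for total IgG can conceal differences between subclasses. That matters when someone expresses a single cloned antibody and assumes that it will behave like the animal's serum. They may reject protein A when their particular Fc binds it perfectly well, as happens with black flying fox IgG1. In that position, you would check the subclass and its contact residues at the CH2–CH3 junction, then run a small trial.

You have antiserum and want all of its IgG, which is exactly the material that the chart describes. There is no single Fc sequence to examine, and the borrowed column would risk leaving much of your antibody behind. Buy the protein G.

Clarify the serum, dilute it in binding buffer, and load within the stated capacity, splitting it across runs if necessary. Wash, elute at around pH 2.7 into neutralising buffer, and exchange into PBS. Hold on to the unbound fraction until your ELISA shows that the activity is in the eluate.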